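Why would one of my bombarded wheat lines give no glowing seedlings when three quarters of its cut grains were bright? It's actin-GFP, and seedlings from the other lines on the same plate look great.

Most likely that line has silenced GFP in the seedling while keeping it active in the endosperm. A cut grain mostly shows endosperm, which can express an insert that the embryo does not, even under a constitutive promoter like actin. The mechanism is uncertain, but the multicopy, rearranged inserts left by bombardment and the different gene dosage in triploid endosperm may contribute. A damaged promoter or position effect could give the same pattern. Your 3:1 ratio suggests a real, normally inherited locus without guaranteeing seedling expression, and the other lines clear the plate and microscope.

Less likely, the bright grains germinated poorly and left you looking at nulls, which is only plausible if many failed or you sowed very few.

To check, PCR about ten dark seedlings for GFP, alongside wild type and a good line. Also soak a few grains overnight, split them lengthwise and compare embryo with endosperm. PCR-positive seedlings mean the gene is present but poorly expressed, and the split grains show whether it is already off in the embryo. Try root tips at a longer exposure too, since chlorophyll masks weak GFP. If the seedlings are all PCR-negative, sow twenty known bright grains and follow them individually.

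If you need expression in the plant, move on with your other lines, because silencing seldom reverses reliably. Choose future lines on seedling roots as well as grain, and recheck each generation.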